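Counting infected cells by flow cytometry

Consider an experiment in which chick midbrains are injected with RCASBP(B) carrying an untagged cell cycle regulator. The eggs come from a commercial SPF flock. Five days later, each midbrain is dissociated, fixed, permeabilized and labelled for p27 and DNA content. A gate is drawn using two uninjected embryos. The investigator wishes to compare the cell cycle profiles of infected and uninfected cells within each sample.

A p27 gate cannot establish which cells received the vector. Endogenous proviruses commonly produce Gag in SPF embryos, and their expression varies within a flock. Two controls may both be negative while an injected embryo contributes its own Gag-positive cells. These uninfected cells enter the gate and distort the comparison. A second stain for p19 labels them as well.

The gate should rest on the gp85 envelope protein, which distinguishes the subgroup B vector from the endogenous subgroup E loci. Label with chicken antiserum specific to subgroup B, followed by fluorescent anti-chicken IgY. Conditions for sections may not transfer to suspensions, so titrate on known infected and uninjected cells. Include a secondary-only tube to detect embryonic IgY. The best specificity control is an uninjected Gag-positive sample, which should remain envelope-negative.

Compare DNA profiles across the envelope gate, and confirm transgene expression separately. If no antiserum performs well, use sections with a subgroup-specific gp85 in situ probe, or add a tag or reporter while keeping the insert below about 2.5 kb.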